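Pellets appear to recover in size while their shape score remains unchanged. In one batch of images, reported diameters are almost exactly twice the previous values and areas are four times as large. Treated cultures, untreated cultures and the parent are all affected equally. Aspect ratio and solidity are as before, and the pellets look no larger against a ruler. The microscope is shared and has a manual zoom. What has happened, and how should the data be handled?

Almost certainly, that batch was photographed at twice the usual magnification and analysed with the old calibration. Doubling the zoom doubles every length in pixels and quadruples every area, while ratios such as aspect ratio and solidity stay the same. The equal effect on the parent and the unchanged size against a ruler show that the apparent recovery is an artefact.

A change in camera binning or export resolution could give the same numbers, so compare an original file from each batch. The same pixel dimensions with half the field width means the zoom moved. Twice the pixel dimensions with the same field means a camera or export setting changed.

The data should be recoverable:

- Find where the change starts and ends, using timestamps and the booking log, and check the sessions on either side.
- Recalibrate from something of known size in the affected images, such as a ruler, grid or well. A software scale bar is no help, since it may carry the same wrong calibration. If the zoom has click stops and you know which was used, photograph a stage micrometer there.
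- Rerun the analysis with the correct scale. For a confirmed factor of two, dividing lengths by two and areas by four corrects the measurements, but rerunning is better because the minimum size filter may have admitted extra debris. A smaller field also cuts off more large pellets, so check the edge exclusions.
- Keep the original files and values, record the correction, and redo any comparisons that used them.
- If you cannot establish the scale independently, rephotograph fixed samples if you have them. Otherwise, report shape and size relative to the parent in that batch, and leave out its absolute sizes. Choosing a factor just to match earlier results would hide any real difference.

From now on, begin each session with a ruler or micrometer image, and take another whenever the zoom is touched.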